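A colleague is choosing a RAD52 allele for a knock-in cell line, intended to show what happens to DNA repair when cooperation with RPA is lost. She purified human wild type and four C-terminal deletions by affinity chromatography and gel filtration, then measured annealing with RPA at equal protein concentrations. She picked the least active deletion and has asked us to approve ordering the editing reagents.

Ranking whole preparations by activity is the usual approach, but it confounds the function of the missing residues with the type of ring formed. RAD52 can purify as open and closed rings that look identical by SDS-PAGE, intact mass and CD. C-terminal deletions can enrich closed rings, which may lack RPA stimulation and have roughly a tenth of the ssDNA affinity. Her chosen mutant might simply be the most closed. Since closure may result from overexpression, the cell line could miss her question entirely.

The order should wait. This behavior is not seen in every lab, and some obtain closed rings alone, so she should profile all five proteins by high-resolution cation exchange (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl). Open rings come off first, which she should confirm by electron microscopy class averaging. She should then rank the open pools at equal ring concentrations, using 70-mers and magnesium, with and without RPA.

The best candidate has open rings that anneal normally alone, gain nothing from RPA and prove defective in a direct RPA-binding assay.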